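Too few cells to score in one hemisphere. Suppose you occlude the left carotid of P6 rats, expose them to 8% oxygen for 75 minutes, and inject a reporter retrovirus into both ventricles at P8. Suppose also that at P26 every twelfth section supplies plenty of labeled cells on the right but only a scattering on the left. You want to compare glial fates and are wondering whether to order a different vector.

Measure the imbalance and try more sections before replacing the vector. Lower labeling on the injured side is normal with this schedule and occurs with two different retroviral vectors. These viruses label only dividing cells, and the injury probably reduces the supply of dividing progenitors.

1. Count all labeled cells in matched sections at P26. Divide the left count by the right to get R.

2. Obtain the same ratio from a few pups 48 hours after injection, by which time the deficit is present. Include hypoxia-only shams at both ages to establish whether the right hemisphere is a fair baseline.

3. Try sampling about 1/R times as much injured tissue, using the P26 value. For an R of 0.25, that means every third section on the left and every twelfth on the right. Normalize for the amount examined.

4. Stain for GFAP to identify astrocytes and GST-pi to identify oligodendrocytes. Give weakly stained and double-negative cells their own categories.

5. Tabulate each fate as a fraction and as a count per matched section. The left-to-right count ratio equals R × (left fraction / right fraction), with every term from the same region and age. At an R of 0.25, a doubled share represents half as many cells.

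6. Before claiming a fate switch, ask whether different cells were labeled or survived. Count EdU-positive subventricular zone cells in littermates at P8, and stain reporter-positive cells for apoptosis.

7. Compare the ratios. If the 48-hour R falls below the left-to-right EdU ratio, investigate early death and virus delivery. If R drops further by P26, examine survival, proliferation and migration.

Keep the present vector, and cut the additional left-side sections that your endpoint ratio calls for.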